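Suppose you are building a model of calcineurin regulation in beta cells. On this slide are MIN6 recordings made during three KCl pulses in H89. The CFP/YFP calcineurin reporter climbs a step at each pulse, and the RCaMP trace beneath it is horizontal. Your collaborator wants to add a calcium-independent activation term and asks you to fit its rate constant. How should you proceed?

First test for spikes with a high-affinity indicator, because that new term assumes there are none. Put YC-Nano50 and RCaMP into sister cultures without the calcineurin reporter, since two CFP/YFP sensors would mix their signals. Pulse identically with and without H89, and look for ratio rises that track KCl, reverse, and exceed buffer controls. RCaMP binds calcium weakly enough to miss spikes that still drive calcineurin, so that staircase should make you question your detection limit. If YC-Nano50 spikes, keep a pulsed calcium input in your model, with its amplitude still unknown.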